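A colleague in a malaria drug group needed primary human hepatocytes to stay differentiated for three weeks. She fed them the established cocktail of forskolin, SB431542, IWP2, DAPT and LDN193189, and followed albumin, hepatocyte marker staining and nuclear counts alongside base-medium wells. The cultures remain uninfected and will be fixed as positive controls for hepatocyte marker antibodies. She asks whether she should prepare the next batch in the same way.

Keep the cocktail and prepare the next batch as before. This medium becomes a problem when good differentiation is taken to predict good P. falciparum development. It supports schizonts poorly despite containing individually helpful compounds, so infection assays need additives selected singly by parasite readouts. Her cultures never receive parasites. Differentiation is itself the goal, the complete mixture is established for that purpose, and she measures it directly. Taking the recipe apart would answer no question she has, and her usual marker and cell-count checks are sufficient.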